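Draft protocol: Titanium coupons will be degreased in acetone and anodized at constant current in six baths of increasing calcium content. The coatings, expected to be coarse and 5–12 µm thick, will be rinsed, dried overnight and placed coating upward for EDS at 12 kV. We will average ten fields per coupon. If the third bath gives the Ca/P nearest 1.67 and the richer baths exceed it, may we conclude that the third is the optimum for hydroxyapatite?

Comments: The conclusion rests on where a series crosses a target, measured on surfaces that are far from flat. Texture and surface deposits can shift a reading away from the composition of the layer beneath, and any such shift moves the crossing point, however tidy the trend looks.

For these coatings the shift is toward higher Ca/P, possibly because protrusions absorb phosphorus X-rays or carry calcium-rich material. Your series could therefore seem to reach 1.67 too early, and you would select a bath with too little calcium.

The excess over a cross-section can approach 0.5 and differs between coatings. The little evidence available shows sections matching diffraction more closely, so amend the protocol as follows.

1. Record thin-film diffraction and face-on spectra for all six baths.
2. Cut perpendicular sections, mount in conductive resin, grind, and polish with diamond and colloidal silica. Check that the outer edge is intact.
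3. Run at least three separate metal-to-resin line scans per bath at 12 kV.
4. Calculate Ca/P from mean atomic percentages in the outermost 2 µm, excluding voids, resin and the titania-rich inner layer.
5. Choose the bath from these ratios together with diffraction. Report the face-on values too, since wet polishing may remove soluble calcium salts.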